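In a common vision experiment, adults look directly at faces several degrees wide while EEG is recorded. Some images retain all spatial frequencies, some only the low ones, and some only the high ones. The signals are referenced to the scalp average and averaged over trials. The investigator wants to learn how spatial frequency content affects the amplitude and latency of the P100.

Fine detail at fixation is the telling feature, because it evokes an early occipital negativity. As a working model, write the voltage near 100 ms as V = P − N, where P is the P100's contribution and N is that negativity's magnitude.

For high-pass faces, N can exceed P at O1, Oz and O2, making V negative. Pooling these with two lateral electrodes gives (3 × occipital V + 2 × lateral V)/5, so opposite signs cancel in that condition alone. Hence all conditions should be measured where P is likelier to dominate, at PO7 and PO8.

Similarly, the mean across conditions stays positive whenever two positive responses outweigh the third. Hence polarity must be inspected per condition and site, keeping only consistently positive peaks. That inspection also tests whether the reversal, which has mixed support, occurs in your experiment.

The model fixes neither amplitude order nor latency order, and laboratories disagree about both. Hence pick the highest local maximum preceding the N170 in a common window, enlarged beyond 60 to 140 ms as needed. Since N may persist laterally, an earlier peak need not mean faster processing.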